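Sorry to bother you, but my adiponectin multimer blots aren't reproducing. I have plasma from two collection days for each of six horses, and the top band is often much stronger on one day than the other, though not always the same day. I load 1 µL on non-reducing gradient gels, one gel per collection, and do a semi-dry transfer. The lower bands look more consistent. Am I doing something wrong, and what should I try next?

The likeliest culprit is uneven transfer between gels. HMW adiponectin is large and transfers erratically by semi-dry, while the smaller forms move more reliably. With one gel per collection, any transfer difference looks like a difference between days.

Run each horse's two samples side by side, with the same pooled plasma on every gel. Switch to wet transfer onto 0.45 µm PVDF, starting at about 30 V overnight at 4°C in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS. Stain the gel with Coomassie afterwards to see what stayed behind. If you only have semi-dry, use a 3 to 8% Tris-acetate gel and a longer transfer.

Sample preparation is the next suspect, because heat or traces of reducing agent break up the multimers. Give every sample the same time in buffer at room temperature, and leave an empty lane beside the ladder, which may contain reductant. Dilute the plasma tenfold and load 10 µL of that dilution, since 1 µL is hard to pipette reproducibly.

The quickest check is to rerun your two or three worst pairs on one gel, preparing each sample twice. If the differences vanish, it was variation between runs. If duplicates disagree, look at preparation and loading. If the days still differ, compare processing delays and thaw counts, then confirm with an HMW ELISA validated for horses before calling it biological. At that stage, also check whether the stronger samples followed an in-feed glucose test, which can raise the HMW form with little change in total adiponectin. If so, repeat with pre-meal plasma.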